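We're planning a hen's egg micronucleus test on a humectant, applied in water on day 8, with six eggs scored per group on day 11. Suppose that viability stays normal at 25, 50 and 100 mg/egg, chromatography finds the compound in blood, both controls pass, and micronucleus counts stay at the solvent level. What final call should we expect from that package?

Best answer: With any negative from a single schedule, ask what stopped the dose from going higher. If it was the death of the test organism, an effect may lie hidden above the survivable range. In this assay, that can happen when strong toxicity holds day-8 doses below about 1 mg/egg, as with benzo[a]pyrene. Such compounds need a single day-9 application, when more may be tolerated, with sampling still on day 11.

That problem requires a toxic limit, and you wouldn't have one. Your embryos would be healthy at 100 mg/egg, the assay's ceiling, so greater tolerance could open up no higher dose. A compound that causes neither toxicity nor micronuclei does need analytical proof of exposure, and your blood measurement supplies it.

Expect a valid negative. Run the day-8 schedule as written, and report the counts together with the viability, control and blood data.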